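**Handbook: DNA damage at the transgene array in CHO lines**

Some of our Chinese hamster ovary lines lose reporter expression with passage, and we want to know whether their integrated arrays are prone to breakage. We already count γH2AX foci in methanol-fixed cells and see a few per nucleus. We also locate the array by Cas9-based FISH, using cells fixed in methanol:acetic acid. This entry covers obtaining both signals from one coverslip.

A hasty run, with FISH fixation first and antibodies afterward, could make damaged arrays look intact. Methanol:acetic acid extracts histones, so mild γH2AX signals can disappear almost completely. Faint 53BP1 foci may remain and falsely reassure you. Staining that is already complete survives the acid, so finish it first.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, then wash in PBS. This retains histones, although weakly bound proteins may escape.
2. Block in 1% BSA to limit background, and apply primary antibody overnight at 4°C.
3. Apply an Alexa Fluor 488 or 555 secondary for one hour at room temperature, then wash. **Both antibody steps must precede any acid**, because it is the finished stain that is known to survive.
4. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C to prepare for FISH. Wash three times in PBS. Do not add protective formaldehyde, which is unnecessary and probably hinders Cas9 access.
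5. Carry out Cas9 nickase binding, helicase unwinding and probe hybridization at 37°C. Heat denaturation is untested with this procedure.
6. Image about 50 cells per condition per replicate, adjusting for the variance you observe. Counts should stay near their methanol-only values.
7. Set thresholds on fully processed coverslips and compare lines only within one protocol. Contrast can drop to about a third, and measured colocalization can also fall.
8. Validate each antibody, since the evidence is limited, comes from human lines and is mixed between labs. Compare methanol alone, acid before staining and acid after staining at 0, 1, 10 and 100 μM etoposide for two hours. Acid after staining should match methanol alone, especially at low doses.
9. Stain H2B as a retention control. It should follow the DNA stain, whereas diffuse peripheral signal suggests extraction.
10. Recount after the complete FISH procedure, because those later steps could cause further losses.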